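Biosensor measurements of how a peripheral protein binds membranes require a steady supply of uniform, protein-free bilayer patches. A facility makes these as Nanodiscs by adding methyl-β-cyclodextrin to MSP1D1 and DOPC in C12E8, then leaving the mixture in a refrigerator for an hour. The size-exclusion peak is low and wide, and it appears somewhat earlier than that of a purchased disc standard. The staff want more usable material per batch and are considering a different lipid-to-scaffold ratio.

Temperature should be corrected before composition. Refrigeration seems harmless because DOPC melts well below 0 °C, but being above the phase transition does not guarantee good assembly with cyclodextrin. Detergent is captured quickly, and cold lipid probably redistributes too slowly to follow. A low, wide, early peak is the characteristic outcome.

Combine about 33 DOPC per MSP1D1 in glycerol-free buffer and warm the mixture to 30 °C for 5 minutes. Calculate the C12E8 from all sources, taking 1% (w/v) as 18.6 mM, and mix in an equal molar amount of cyclodextrin in one addition. Allow 10 minutes at that temperature for small volumes, or 15 for millilitre batches. Yield levels off within about this time, and a long stay at 20 °C brings no benefit. Afterwards, spin at 100,000 × g for 20 minutes at 4 °C and chromatograph cold without detergent.

Judge equal loads by absorbance at 280 nm, because scaffold fluorescence changes with temperature and detergent. A different lipid, detergent or scaffold needs its own temperature and time series.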